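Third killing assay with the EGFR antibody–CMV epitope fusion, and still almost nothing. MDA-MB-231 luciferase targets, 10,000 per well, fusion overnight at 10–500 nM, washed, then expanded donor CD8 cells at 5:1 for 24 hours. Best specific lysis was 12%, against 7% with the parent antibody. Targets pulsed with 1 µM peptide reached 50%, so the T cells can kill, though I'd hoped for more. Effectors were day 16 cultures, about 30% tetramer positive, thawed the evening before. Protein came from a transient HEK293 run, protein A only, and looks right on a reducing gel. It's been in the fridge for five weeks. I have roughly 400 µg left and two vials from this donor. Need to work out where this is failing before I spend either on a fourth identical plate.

My best bet is that too little epitope reaches HLA, since EGFR uptake mostly ends in lysosomes. Next come epitope clipping, which my gel could miss, and tired effectors.

I'll keep both vials frozen, spend 20 µg on reduced, deglycosylated intact mass, and freeze the rest in aliquots. Clipping means fresh protein, polished by SEC.

If it's intact, I'll compare binding with the parent, then measure presentation at 10 to 500 nM using a matching TCR reporter or peptide–HLA antibody, alongside titrated peptide. Binding without presentation means redesigning with a cleavable linker or escape domain. For escape, I'd start with about 15 native residues on each side of the epitope, since short flanks can hinder processing and a free epitope C-terminus can allow loading from outside.

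If presentation is convincing, I'll thaw one vial, recover it for 48 hours in 50 U/mL IL-2, and run 10:1 without washing out the fusion, keeping parent and peptide controls.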